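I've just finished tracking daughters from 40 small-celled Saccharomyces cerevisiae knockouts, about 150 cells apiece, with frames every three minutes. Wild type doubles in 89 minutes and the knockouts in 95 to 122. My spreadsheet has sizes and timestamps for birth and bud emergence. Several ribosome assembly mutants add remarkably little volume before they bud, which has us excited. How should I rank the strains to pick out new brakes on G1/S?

Rank them by minutes spent in G1 at the same birth size. Across your range of doubling times, growth rate should barely affect that wait, so a slow strain adds less volume even with every brake intact. Your ribosome mutants may be doing just that, or even hiding a delay.

Make ten equal-width bins where the central 80% of knockout and wild-type birth sizes overlap. In each, take knockout minus wild-type median duration, then average the differences. Pursue negative scores beyond the scatter of wild-type replicates. Low gain with ordinary timing points to a growth defect.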